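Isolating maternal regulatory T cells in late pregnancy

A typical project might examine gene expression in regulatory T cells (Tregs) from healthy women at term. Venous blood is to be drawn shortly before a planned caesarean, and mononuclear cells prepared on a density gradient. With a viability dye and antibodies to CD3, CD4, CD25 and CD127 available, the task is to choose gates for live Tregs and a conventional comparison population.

The choice depends on where the cells come from. In collagenase-digested human term decidua, some Tregs express CD127 and are lost if they lie beyond a CD127-low boundary. For that material, CD25-high CD26-low is a reasonable opening gate. Because outcomes vary from one laboratory to another, workers should compare the two gates in their own digests for purity and recovery of cells positive for both FOXP3 and Helios.

The cells in this project come from a vein. Although the donors are at term and about to deliver, the sample is blood, where CD25 and CD127 separate the populations in the usual way. The observation in decidua gives no reason to redesign this panel, and the antibodies already available are sufficient.

Gate lymphocytes by scatter, exclude doublets and dead cells, and select CD3+ CD4+ events. Then display CD25 against CD127. Collect the CD25-high CD127-low population as Tregs and the CD25-low CD127-positive population as conventional cells, and take both forward to RNA extraction.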